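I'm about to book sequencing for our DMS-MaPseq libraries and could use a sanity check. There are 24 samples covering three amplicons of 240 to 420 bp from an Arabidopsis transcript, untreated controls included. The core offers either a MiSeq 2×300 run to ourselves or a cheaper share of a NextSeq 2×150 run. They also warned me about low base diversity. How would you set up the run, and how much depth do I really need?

Take the MiSeq 2×300. Reads of 2×150 would leave at least 120 bp of your longest amplicon uncovered, so the NextSeq only makes sense if you fragment the products and need just average reactivities.

Pool all three amplicons, ask for 15 to 20% PhiX, and load at modestly reduced cluster density to handle the low diversity. Remove primer dimers and slightly overweight the longest amplicon, since short products cluster better.

Aim for 10,000 merged reads per amplicon per sample for average profiles, or 100,000 for resolving alternative conformations. A conservative 12 million usable pairs gives about 165,000 each, even with all three amplicons in every sample.

Merge pairs and mask low-quality bases before counting mutations, because errors in the read tails can mimic DMS signal.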